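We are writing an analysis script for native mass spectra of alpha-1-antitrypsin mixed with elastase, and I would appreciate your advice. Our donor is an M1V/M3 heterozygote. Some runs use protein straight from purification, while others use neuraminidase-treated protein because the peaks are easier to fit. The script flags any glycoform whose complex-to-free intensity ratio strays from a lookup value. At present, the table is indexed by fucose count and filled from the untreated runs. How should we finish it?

Index the table by treatment and variant as well. Sialylated M1V needs separate mono- and non-fucosylated entries, but matching desialylated forms should share one. Neuraminidase leaves core fucose attached while removing the sialic acids through which it probably acts. Your present table would therefore flag normal, digested, fucosylated M1V as binding too weakly.

Fill the entries from untreated and digested aliquots given an identical substoichiometric elastase dose. Confirm that digestion is complete, because a leftover sialic acid (291 Da) resembles two fucoses (292 Da). Pair peaks 146 Da apart within each variant. M3 is only 14 Da lighter than M1V and shows no fucose effect even when sialylated, so merging them would dilute the difference.

For each peak, calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated), over at least three independent experiments. Merge entries when F and its uncertainty lie within your tolerance around one. If digested M1V stays above one, look for residual sialylation or overlapping adducts. Revalidate whenever the protein or digestion changes.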